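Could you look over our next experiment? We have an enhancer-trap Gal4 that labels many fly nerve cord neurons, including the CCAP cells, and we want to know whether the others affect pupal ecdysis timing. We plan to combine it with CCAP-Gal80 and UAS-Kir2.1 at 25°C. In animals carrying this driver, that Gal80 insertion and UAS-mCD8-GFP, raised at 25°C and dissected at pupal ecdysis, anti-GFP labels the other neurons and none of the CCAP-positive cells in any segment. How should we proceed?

The usual approach is to take the Gal80 named after the cells you want spared, and its weakness is that the promoter may supply too little Gal80 for a particular driver. That happens with MIP-Gal4, which stays partly active under CCAP-Gal80 in the ecdysis-triggering cells of abdominal neuromeres 1–4. A bursicon Gal80 is the better starting point in that case.

Your CCAP cells, however, lack GFP in every segment, with your actual driver, at the stage and temperature you will use. Your targets remain labelled too. Go ahead with CCAP-Gal80.

1. Build the Kir2.1 genotype with the same driver and Gal80 insertions that you imaged.
2. Raise it at 25°C alongside parental controls and animals carrying the driver and Kir2.1 without Gal80.
3. Film all groups and score, blind to genotype, the interval from pre-ecdysis onset to ecdysis onset. Record animals that never switch separately.
4. Compare the intervals. A shift that persists with Gal80 points to the other neurons, while one that disappears points to the CCAP cells.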